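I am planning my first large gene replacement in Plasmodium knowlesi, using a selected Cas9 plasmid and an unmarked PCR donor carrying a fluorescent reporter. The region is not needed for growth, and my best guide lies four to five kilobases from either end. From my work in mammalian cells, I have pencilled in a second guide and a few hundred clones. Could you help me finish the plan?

Borrowing mammalian expectations could underestimate your edited fraction more than tenfold. Distance costs much less here, probably because parasites lack canonical end joining and seldom survive cutting without donor repair.

Put your effort into arms of 800 bp or more, and begin with one guide. Roughly half the survivors should be edited, whereas 400 bp arms would give about a quarter as many.

After two to three weeks, check the fluorescent fraction, since these estimates are provisional. If it is near half, genotype 8-12 clones for both junctions and loss of the region.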